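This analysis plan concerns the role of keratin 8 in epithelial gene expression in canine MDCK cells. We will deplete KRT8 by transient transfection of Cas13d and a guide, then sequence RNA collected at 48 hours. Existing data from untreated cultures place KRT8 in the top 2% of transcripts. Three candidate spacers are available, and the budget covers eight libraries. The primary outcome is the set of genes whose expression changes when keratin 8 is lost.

The customary approach would be to adopt whichever high-fidelity enzyme depletes KRT8 most while preserving RNA integrity. We will choose by target abundance instead. Cas13d cleaves bystander RNAs once it binds its target, so plentiful targets provoke more damage. DjCas13d can then misregulate hundreds of genes without visibly harming rRNA. Non-targeting controls contain only inactive enzyme, and added replication would merely measure the artifact more precisely.

First, we will confirm KRT8 abundance under our culture conditions. We treat the top 5% as risky, recognizing that no safe cutoff exists.

Second, and most importantly, we will use hfCas13d even if DjCas13d depletes somewhat better. It generally achieves similar knockdown with far fewer expression changes. Inadequate depletion will prompt new spacers. We will not fall back on CasRx, which has strong collateral activity, or on low-dose DjCas13d, which can still distort expression.

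Third, we will pilot both hfCas13d and DjCas13d with an untargeted fluorescent reporter. Other laboratories report mixed results, and the ranking comes from limited work in human and mouse lines, so it needs checking here. At 24 to 48 hours we will calculate, per enzyme, R = signal with KRT8 guide / signal with non-targeting guide. An R reproducibly below one, or extra bands under the 28S rRNA, will flag collateral cleavage. An R near one will not count as proof of specificity. Any potency comparison will use plasmid amounts titrated to equal protein.

Fourth, all eight libraries will use hfCas13d, four targeting and four non-targeting.

Fifth, before interpreting pathways, we will test whether reporter or Cas13d transcripts declined in targeted samples. Should DjCas13d data at similar knockdown become available, changes confined to that enzyme will be considered suspect.

Finally, principal hits will require confirmation by RNA interference, since hfCas13d itself can cause some collateral damage with extremely abundant targets. Any extension to viral delivery or tissue will require a new pilot.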